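A mouse lacking alpha-synuclein can step badly after spinal injury while retaining more nerve fibres than a control. Weak dopamine drive to those circuits is the probable reason. Walking reveals surviving tissue only through a further process, and a mutation affecting that process can reverse the apparent result.

**Exercise**

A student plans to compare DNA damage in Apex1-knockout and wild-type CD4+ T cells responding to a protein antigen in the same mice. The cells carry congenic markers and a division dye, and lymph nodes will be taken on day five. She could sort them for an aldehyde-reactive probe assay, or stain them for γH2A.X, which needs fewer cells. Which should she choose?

**Solution**

Ask which measurement needs the mutant's cooperation. Abasic sites correspond to the nerve fibres, γH2A.X to walking, and signalling at breaks and forks to dopamine drive. Without Apex1, fewer sites are probably cut and fewer cells keep replicating, so the stain may make the more damaged population appear less damaged.

She should choose the probe, which examines the lesions as tissue sections examine fibres. Cells that have divided more than twice should show the largest excess.

Healthy proliferating T cells have abundant γH2A.X, and deleting Apex1 can lower it even while abasic sites and apoptosis increase. If she also stains, she should predict wild-type above knockout and report replication and repair signalling. That ordering is not found by every laboratory, so she should confirm it within each host, with annexin V alongside.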